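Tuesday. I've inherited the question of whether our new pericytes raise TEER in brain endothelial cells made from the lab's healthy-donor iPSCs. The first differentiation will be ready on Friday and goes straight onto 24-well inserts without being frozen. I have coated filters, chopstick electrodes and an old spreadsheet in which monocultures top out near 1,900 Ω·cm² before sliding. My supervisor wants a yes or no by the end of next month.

That sliding baseline bothers me. Fresh cells plated without ROCK inhibitor can reach only half their potential TEER, and pericytes repair the shortfall, which I could misread as induction.

On Friday I'll seed with 10 µM Y-27632. After 24 hours I'll remove it from both chambers, then move the coculture inserts over pericytes. I don't know how our line responds, so sister filters will skip the drug, with and without pericytes. My answer is yes only if coculture exceeds the treated monoculture across three differentiations. Merely drawing level with it counts as rescue.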